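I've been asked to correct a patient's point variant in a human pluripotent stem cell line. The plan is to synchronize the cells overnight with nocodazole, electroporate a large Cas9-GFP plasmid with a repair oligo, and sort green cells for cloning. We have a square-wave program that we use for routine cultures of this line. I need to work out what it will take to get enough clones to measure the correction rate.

Everything depends on having live green cells to sort, and our program was chosen for cells that never saw nocodazole. In one mouse embryonic fibroblast line, delivering a large plasmid at 300 V in a 4 mm cuvette kills most cells after a night in the drug, while 250 V spares over four fifths after a 15-hour treatment. Labs don't all find the same thing, and stem cells may behave differently, so for me this is a reason to test.

I'll synchronize one culture with our own stem cell dose and pool the floating cells with the attached ones. Equal numbers of live cells, with DNA from one clean preparation, will get no pulse, our routine voltage, or 0.83 times that voltage. Pulse length and recovery medium stay fixed.

The next day I'll judge survival against the unpulsed sample and count the live green cells. Percent green alone could flatter a setting that leaves almost nothing to clone. I'll book the correction at the reduced voltage, and return to the routine one if reducing it gives me no more live green cells.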